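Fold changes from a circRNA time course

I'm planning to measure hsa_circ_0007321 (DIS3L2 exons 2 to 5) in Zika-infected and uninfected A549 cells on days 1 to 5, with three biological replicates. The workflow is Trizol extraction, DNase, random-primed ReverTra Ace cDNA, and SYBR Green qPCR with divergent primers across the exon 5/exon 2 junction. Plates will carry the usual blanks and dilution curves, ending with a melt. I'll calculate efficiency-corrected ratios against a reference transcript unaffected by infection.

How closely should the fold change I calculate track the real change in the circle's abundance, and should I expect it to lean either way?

It should track the real change closely, with no consistent lean either way. As a rough guide, expect scatter of 20 to 30% with three biological replicates, so a twofold change should be visible while a 1.2-fold change may not be.

Divergent primers could also amplify rearranged genomic DNA or a linear RNA in which exon 5 precedes exon 2, but either would have to supply a sizeable share of the signal to shift your ratio. A DNA template would need an unusual rearrangement bringing those exons close together, and would then have to survive DNase. Normal DIS3L2 mRNA has the primers facing apart, and linear copies of the junction from trans-splicing or template switching are generally rare. Nothing here suggests they would rival the circle.

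Random priming suits an RNA with no poly(A) tail, and any difference in how well the circle is reverse transcribed applies to infected and uninfected samples alike, so it cancels. With efficiency correction and a stable reference, you can read each day's ratio as the change in the circle's abundance.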